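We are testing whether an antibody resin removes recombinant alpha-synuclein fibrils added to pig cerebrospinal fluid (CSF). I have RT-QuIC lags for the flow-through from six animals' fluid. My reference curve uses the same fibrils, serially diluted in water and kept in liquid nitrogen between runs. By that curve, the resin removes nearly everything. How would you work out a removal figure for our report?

Most people would divide the concentration read from that curve by the dose added, but this could credit the resin with removal that never happened. Water-diluted fibrils can become faster seeds after just one freeze and thaw, and more so after several. The gain is largest at the dilute end, where your flow-through falls. Fibrils in CSF show no comparable gain, so yours would appear scarcer than they are.

Start again from concentrated aliquots thawed only once. Build each curve in that animal's seed-negative CSF, and include spiked fluid that never touched the resin. Compare a common dose across all six fluids and water, because CSF can stimulate or inhibit seeding and individuals differ. Leave time for late wells.

Fit the linear stretch as lag = a − b × log10(concentration). The fraction remaining is roughly 10^(−Δt/b), where Δt is flow-through lag minus untreated lag. Comparisons between animals will be approximate.

These handling effects are not established for pig CSF or every fibril preparation, so check full series in both diluents after zero, one and five cycles, alongside unseeded controls.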